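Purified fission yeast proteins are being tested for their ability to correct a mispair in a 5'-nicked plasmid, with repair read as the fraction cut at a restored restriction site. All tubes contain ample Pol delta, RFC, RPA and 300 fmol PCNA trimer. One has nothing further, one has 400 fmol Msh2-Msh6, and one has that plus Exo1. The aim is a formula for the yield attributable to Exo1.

Msh2-Msh6 slightly outnumbers PCNA here. In budding yeast, that nearly abolishes Pol delta strand displacement through PCNA interaction, independently of mispair binding. Let D be the displacement yield, recognizable by its slower, flap-bearing fragment, let s be the fraction surviving Msh2-Msh6, and let E be the gain from Exo1. The tubes give D, sD and sD + E. With s near zero, yield collapses and then recovers. Tube three minus tube two gives E, whereas subtracting tube one undercounts by nearly D. Suppression is not established for fission yeast, so measure s as tube two divided by tube one.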